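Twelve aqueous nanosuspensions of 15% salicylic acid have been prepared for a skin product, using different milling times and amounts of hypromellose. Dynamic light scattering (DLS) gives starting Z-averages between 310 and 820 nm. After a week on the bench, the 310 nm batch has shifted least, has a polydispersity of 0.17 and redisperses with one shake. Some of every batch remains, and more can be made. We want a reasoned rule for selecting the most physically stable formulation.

Naming the 310 nm batch the winner could advance a product that has already recrystallised. To see why, follow the drug.

Milling leaves a spread of radii r, each with solubility S = S₀ exp(2γV/rRT). Here S₀ is bulk solubility, γ interfacial energy, V molar volume, R the gas constant and T absolute temperature. Smaller crystals are more soluble, so they dissolve and feed larger ones. Finer milling strengthens this drive, and warmth speeds the transfer.

The result can be a few long needles among countless nanoparticles. DLS sees a tiny, diluted portion, which needles may never enter or may settle out of. Z-average and polydispersity can thus hold steady. Zeta potential and redispersion concern aggregation and caking, and assay counts crystals of every size. We therefore need direct observation, in this order.

1. Redisperse fresh samples and examine them undiluted at 200× and 500×. Photograph a fixed number of fields without letting slides dry. Score needles longer than 2 µm as present or absent.
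2. Record positives as initial failures and omit them from the storage analysis.
3. Seal the others for ten days at room temperature and 40 °C, then look again. Run DLS alongside, diluting with drug-saturated solution filtered at 0.1 µm.
4. Reject every batch with needles. Choose among the remainder, and confirm on independent preparations and in the final vehicle.
5. If none remains, try gentler milling and more hypromellose.

Because the outcome is binary, enough passes and failures let you fit ln[p/(1−p)] = a + bd for each condition, with needle probability p and initial diameter d. Setting p to one half gives d = −a/b, which should be reported with its uncertainty. Negative b means finer is riskier.

Evidence for this size trend is limited, so diameter alone cannot pass or fail a batch. A ten-day pass does not establish shelf life.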